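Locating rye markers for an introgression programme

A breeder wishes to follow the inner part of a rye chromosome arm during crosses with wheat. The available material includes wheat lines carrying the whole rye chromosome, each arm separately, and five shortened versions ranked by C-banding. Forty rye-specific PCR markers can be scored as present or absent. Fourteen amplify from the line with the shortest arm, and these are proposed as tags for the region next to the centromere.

The fourteen markers should first be tested on the four longer derivatives. A chromosome that looks simply truncated may have regained a tiny piece of its distal end. A marker on that piece amplifies reliably, yet would lead the breeder to select the wrong region. Most deletion lines appear free of such pieces, but their frequency is poorly known, so each panel must be checked.

Confirm arm assignments using the wheat parent and the whole-chromosome and single-arm additions. Next, tabulate all forty markers against the five lines. Accept a marker as proximal only if it occurs in the shortest derivative and in every longer one. Where it skips longer derivatives, suspect a retained fragment and assign its position without the shortest line. A solitary exception needs retesting, whereas a shared one indicates a rearrangement and forms a separate bin.

The table also tests the banding ranks. Rearrange the lines until the fewest markers break the nested pattern, and use that order. Finally, compare the chosen tags with a rye assembly or linkage map before selection begins.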